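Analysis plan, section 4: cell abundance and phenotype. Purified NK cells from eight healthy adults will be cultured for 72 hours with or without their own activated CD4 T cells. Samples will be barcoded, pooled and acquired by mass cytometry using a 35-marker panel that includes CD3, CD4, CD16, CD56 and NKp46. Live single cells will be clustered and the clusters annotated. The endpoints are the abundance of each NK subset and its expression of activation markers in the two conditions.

Clusters will be annotated as NK by CD56 together with NKp46 or CD16, with no prior removal of CD3+ or CD4+ events. NK cells can acquire these proteins, apparently through T cell contact, so such filtering would undercount them and probably discard those that received help. Clusters with dim CD3 or CD4 will remain NK, while those matching T cell intensity in the same sample will be excluded. Because evidence for this effect is limited, we will check for it per donor and report 1 − (strict count/inclusive count), where strict counting requires T marker negativity.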